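A gel shift assay tests whether a protein grips DNA, by seeing whether it slows the DNA's passage through a gel. RNA-binding proteins made in bacteria can score misleadingly poorly. Bacterial RNA survives even harsh purification and probably occupies the gripping surface, so digesting it away can uncover binding. A preparation can look pure and still contain something that muffles the next test.

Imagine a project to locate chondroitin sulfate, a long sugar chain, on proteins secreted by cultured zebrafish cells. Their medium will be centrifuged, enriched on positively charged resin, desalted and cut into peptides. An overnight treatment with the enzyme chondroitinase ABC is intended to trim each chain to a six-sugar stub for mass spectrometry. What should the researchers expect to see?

The purification sorts by charge alone, so it admits bystanders that may interfere with the following step. As in the gel shift, these are nucleic acids, although here the casualty is trimming instead of binding. In preparations from insulin-producing tumour cells, they can inhibit chondroitinase so much that eight-sugar stubs predominate after 16 hours. Fish cultures may do likewise, in which case software seeking six sugars would overlook real attachment sites.

To find out, the researchers should divide the desalted sample and treat half with benzonase, which destroys DNA and RNA, for two hours at 37 °C with magnesium. They should inactivate it by heat and filter out the fragments before adding chondroitinase. A shift towards six-sugar stubs in that half would justify making the step routine. In both halves, the search should include longer stubs, each extra pair of sugars adding 379.1115 daltons.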